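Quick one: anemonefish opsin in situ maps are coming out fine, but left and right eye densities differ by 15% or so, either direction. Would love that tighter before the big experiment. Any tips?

I'd look at sampling, uneven shrinkage and cone loss during the in situ. A difference that goes either way suggests noise, and about 10% error in each eye is enough to produce it.

The quickest test is to recount one existing retina with a new random grid offset. If the two estimates differ by nearly as much as your two eyes do, sampling is the problem. Use more, smaller frames, aiming for around 200 sites per retina and a coefficient of error of 5% or less, with a finer grid over the peak. Density gradients are steep, so make an orientation cut before removing each eye, mirror one map, and compare matched regions rather than single peak values. Recounting a few identical frames blind will also show whether your threshold for calling a cell positive drifts.

If the recount agrees well, compare total cells per retina. Matching totals with different densities point to shrinkage or stretching, and a 7% difference in length is enough to give about 15% in density. Fix both eyes for the same time, process them together, and let them equilibrate fully in the same glycerol concentration before mounting with spacers. Photograph each retina flat before the in situ and again after mounting, so you can correct for its own change in area.

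If the totals differ too, check for lost margins or patchy labelling. Processing may also strip off cones even when the rest label cleanly, so look for mosaic gaps in DIC. Clear the pigment epithelium and vitreous thoroughly but gently, and match digestion and development times. It also helps to count all cones in intact frames in DIC and express each opsin as a fraction of those, since that cancels shrinkage altogether.

If an opsin labels virtually every single or double cone in intact patches, you can sidestep loss by counting that cone type in the other eye, fixed but unhybridized. Count each double cone once if only one member labels. Opsins confined to a subset still need in situ counts, which probably run low.

Try this on three or four pairs, and I'd be content with identically processed eyes agreeing within 5 to 10%. Beyond that, extra fish will usually buy you more than extra polishing. Match them for body size, spread the groups across staining batches, and average the two eyes as one sample when both get the same probe.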